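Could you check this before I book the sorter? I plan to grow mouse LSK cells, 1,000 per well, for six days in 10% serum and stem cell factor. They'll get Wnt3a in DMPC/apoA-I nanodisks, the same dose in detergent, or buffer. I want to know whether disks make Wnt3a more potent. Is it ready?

Not quite, because one arm receives a material that the others lack, and whatever it does will be credited to its passenger. Cytometry has a similar trap: mast cells bind even irrelevant antibodies, which a tube that simply omits antibody cannot reveal.

Here the extra material is the disk, and it would inflate Wnt3a's apparent potency. Empty disks increase total and absolute LSK counts in such cultures, although HDL can suppress progenitors in vivo. Nobody knows why, and they don't detectably stabilize β-catenin, so a blot won't clear them.

Add empty disks matched for lipid, apoA-I and feeding, plus a matched detergent control. Report both counts, and compare each Wnt3a preparation with its own vehicle within each experiment.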